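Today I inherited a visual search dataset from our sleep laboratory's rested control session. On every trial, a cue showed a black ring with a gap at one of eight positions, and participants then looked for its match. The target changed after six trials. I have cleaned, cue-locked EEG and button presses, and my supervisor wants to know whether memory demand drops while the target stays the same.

The key step is to match my scoring to what the cues were. Object photographs can put a frontocentral negative slow wave in the late window, and its shrinkage raises voltage in a way easily mistaken for mounting effort. These cues were gapped rings. That concern does not arise with such simple shapes, so I will score the late positive component (LPC) conventionally.

I will use an averaged-mastoid reference and a 200 ms pre-cue baseline, combining left and right targets. After my routine look at the overall waveforms and map to locate the centroparietal positivity, I will extract its mean voltage from 475 to 700 ms for every participant and presentation. Repetition goes into an ANOVA with Greenhouse–Geisser correction, with the first two presentations kept distinct.

If voltage falls, I will report a smaller LPC, consistent with reduced memory load or anticipated effort. Response times and contralateral delay activity will provide the ordinary cross-check on the memory claim. The standard analysis can go ahead.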